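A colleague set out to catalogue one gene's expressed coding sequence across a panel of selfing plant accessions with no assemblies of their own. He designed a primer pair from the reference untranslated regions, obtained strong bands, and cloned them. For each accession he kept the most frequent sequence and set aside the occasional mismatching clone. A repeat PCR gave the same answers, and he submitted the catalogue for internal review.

The catalogue is not ready, because both rounds depended on the same forward primer. Selfing does not prevent a locus from carrying duplicated first exons joined to common downstream exons. If their 5′ untranslated regions differ, one transcript may dominate the clones merely because it amplifies more readily, and it will do so on every repeat.

He should have used two forward primers throughout, and should now do so for the entire panel, including accessions that looked uniform. They should occupy non-overlapping positions in the 5′ untranslated region, one adjacent to the start codon and one farther upstream, each run separately with his reverse primer. For each tissue and primer, he should clone all product sizes and count about twelve sequences independently.

The rejected clones also deserve another look, since a coding change linked to an unusual leader suggests a second copy. Entries can stand where both primers agree and only splice variants recur as alternatives. Elsewhere, he must sequence the genomic locus, reaching well upstream, identify each transcript's copy or allele, and list all confirmed forms.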